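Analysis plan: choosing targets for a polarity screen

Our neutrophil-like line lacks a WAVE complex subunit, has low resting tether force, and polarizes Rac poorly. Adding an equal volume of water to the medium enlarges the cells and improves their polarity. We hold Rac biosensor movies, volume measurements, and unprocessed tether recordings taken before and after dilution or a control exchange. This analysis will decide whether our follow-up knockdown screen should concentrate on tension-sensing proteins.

The choice of library will depend on a measured force increase. The rescue cannot establish one, since surface folds seem able to accommodate swelling without sustained tightening. Even doubled volume needs only about 60% more area, from 2^(2/3), against a neutrophil reserve of roughly 100%. We therefore expect the mutant's low force to stay low. Published experience is inconsistent, so the recordings will be analyzed first.

We will estimate the within-cell force ratio, relative to isotonic exchange, at the time polarity improves. Our threshold of interest is 1.1, equivalent to about 20% more apparent tension at fixed bending rigidity. Arp2/3 inhibition in parental cells will verify assay sensitivity.

If the confidence interval lies above 1.1, tension sensors will remain priority candidates. If it lies below 1.1, we will broaden the screen to curvature-sensing, shape-dependent and osmotic pathways, while acknowledging that small or transient rises are not excluded. If it spans 1.1, we will gather more pairs.

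Before ordering reagents, we will also test whether isotonic confinement restores polarity, which would favor a role for geometry over osmotic side effects.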